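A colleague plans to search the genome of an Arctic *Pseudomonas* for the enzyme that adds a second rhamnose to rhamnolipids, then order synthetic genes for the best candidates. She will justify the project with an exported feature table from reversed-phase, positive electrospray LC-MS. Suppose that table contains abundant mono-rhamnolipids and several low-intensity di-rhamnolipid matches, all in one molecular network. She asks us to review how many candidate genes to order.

The order should wait until retention times support a di-rhamnolipid product. Weak di-rhamnolipid ions from an Arctic *Pseudomonas* coelute with same-chain mono-rhamnolipids and join networks, although NMR finds only mono-rhamnolipid in the purified peaks. Her table could thus launch a needless enzyme hunt.

She should overlay each pair, 146.058 Da apart, on a gradient that resolves genuine standards. A separate di-rhamnolipid peak at its standard's time justifies proceeding. Coelution alone neither makes the heavier ion the parent nor proves the enzyme absent. If that is all she finds, she should report the mono-rhamnolipids, flag their partners as suspected artifacts and postpone the order.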